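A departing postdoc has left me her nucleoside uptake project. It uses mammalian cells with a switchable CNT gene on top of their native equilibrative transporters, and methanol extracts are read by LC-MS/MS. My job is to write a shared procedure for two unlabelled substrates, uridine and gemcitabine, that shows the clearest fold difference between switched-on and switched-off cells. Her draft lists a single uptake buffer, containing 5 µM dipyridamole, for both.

One buffer would be convenient, but what ends up in my denominator? Cells contain no gemcitabine of their own, so its blanks should be negligible, and dipyridamole may well give the best ratio. Uridine is already in the cells, and the instrument cannot tell theirs from mine. With uridine, dipyridamole can lift the switched-off signal proportionally more than the switched-on signal. I would get bigger peaks and a smaller fold difference. Trapping of internal uridine is a plausible cause, though unproven.

The procedure therefore needs a separate inhibitor decision for each substrate:

1. I will test plain buffer, 50 nM nitrobenzylthioinosine (NBMPR) to block ENT1, and 5 µM dipyridamole to block ENT1 and ENT2.
2. In each, I will give both cell states 10 µM uridine for 10 minutes or 1 µM gemcitabine for 5 minutes.
3. I will include substrate-free blanks for every inhibitor to reveal retained nucleoside.
4. I will rank conditions by induced/uninduced ratio, normalised to protein and without blank subtraction.

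I have pencilled in NBMPR for uridine and dipyridamole for gemcitabine, but our own ratios will decide.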